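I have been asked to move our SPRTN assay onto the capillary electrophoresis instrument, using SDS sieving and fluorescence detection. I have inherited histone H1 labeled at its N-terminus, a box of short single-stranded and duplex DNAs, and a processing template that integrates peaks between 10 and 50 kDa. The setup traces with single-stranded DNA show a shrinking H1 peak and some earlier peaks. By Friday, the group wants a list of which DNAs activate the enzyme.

What would the smallest cut look like here? With short blunt duplexes, SPRTN mostly takes about 2 kDa off H1's C-terminus. My dye would stay on a molecule nine-tenths the original size, which could hide within the parent peak. The released piece would be dark. I could therefore reject a real activator, and those setup traces only reassure me about deeper cuts.

So I need new substrate first, with one dye on a cysteine at the very C-terminus. Then each clip removes signal from the parent peak.

The template must change too, since its window excludes the very peptide I need. I will remove free dye, inspect the entire trace, and inject dye alone and a labeled 2 kDa standard. I don't know whether this capillary separates them. If it cannot, I will scan an unstained Tris-Tricine gel with the front retained.

Any product growing beyond my no-DNA and no-enzyme controls will count, and I will check that the parent falls with it. For ranking, I will fit parent area relative to time zero to F(t) = P + (1 − P)exp(−kt), where P is the plateau, and compare k(1 − P).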